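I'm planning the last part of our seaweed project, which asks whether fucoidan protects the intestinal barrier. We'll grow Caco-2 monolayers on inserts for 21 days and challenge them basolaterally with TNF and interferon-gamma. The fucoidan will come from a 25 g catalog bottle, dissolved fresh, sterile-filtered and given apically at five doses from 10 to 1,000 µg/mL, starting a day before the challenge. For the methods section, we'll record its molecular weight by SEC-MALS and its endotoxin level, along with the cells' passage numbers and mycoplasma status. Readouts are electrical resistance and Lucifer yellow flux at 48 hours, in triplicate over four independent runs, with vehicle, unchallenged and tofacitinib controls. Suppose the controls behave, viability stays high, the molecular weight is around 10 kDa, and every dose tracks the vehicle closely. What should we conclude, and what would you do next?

You could conclude that this bottle's contents did not protect the monolayers under these conditions, but I would hesitate to extend that to fucoidan. The assay itself would be convincing. Tofacitinib rescue shows that the injury is preventable, two readouts agree, and a hundredfold dose range with pretreatment makes a missed window fairly unlikely. High viability argues against toxicity hiding a benefit, and your endotoxin measurement covers an obvious confounder.

Delivery is not my main worry either. A soluble 10 kDa polymer should pass a sterile filter, and although some may bind serum proteins, that is unlikely to exhaust 1 mg/mL. Little may reach the basolateral cytokines, but apical exposure is appropriate for something eaten. The model does leave out effects through microbes or immune cells, which limits the scope of the claim.

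The molecular weight makes me question what happened before the powder reached you. Native fucoidans commonly run from tens to hundreds of kilodaltons. Hot or acidic extraction can shorten the chains and strip their sulfate, while smaller glucans such as laminarin can travel through the same process, and carriers such as maltodextrin can be added during drying. Around 10 kDa could therefore mean genuine small fucoidan, a desulfated remnant or mostly another carbohydrate. SEC-MALS cannot distinguish these, and four runs from one bottle would repeat the same error. Unless the product was sold as low molecular weight, I consider this a real risk, though size alone does not prove it.

Before any more cell work, send a sample of that bottle for monosaccharide composition and bound sulfate content. If fucose dominates and sulfate is substantial, roughly 15 to 35% by weight, report a sound negative result for low-molecular-weight fucoidan in this model and finish there. If it is mostly glucose or carries little sulfate, your question remains untested, and the same experiment should be repeated with a chemically verified lot.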